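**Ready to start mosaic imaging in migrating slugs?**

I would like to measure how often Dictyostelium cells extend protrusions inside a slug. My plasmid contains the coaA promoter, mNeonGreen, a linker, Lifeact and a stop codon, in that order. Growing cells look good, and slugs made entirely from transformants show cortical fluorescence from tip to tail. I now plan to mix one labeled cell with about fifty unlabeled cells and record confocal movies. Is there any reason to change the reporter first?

**Best answer**

A quick verdict that mNeonGreen is unsuitable for slugs would have you replacing a sound reporter. The concern applies when the fluorophore's own C-terminus is left free, either because it ends the fusion or because it is expressed alone. Such constructs can look excellent in amoebae and then go largely dark during development.

In your plasmid, the linker and Lifeact follow mNeonGreen, so that end is already occupied. This is the arrangement that holds its signal better. Your undiluted slugs are also labeled throughout, which means the scattered bright cells in a mosaic can be read in the ordinary way, as the cells you added.

Go ahead with the mixture. Use fixed imaging settings, follow well-separated cells, and divide each cell's protrusion count by its observation time. Make the routine checks for aggregates and agreement with an independent actin marker. Experience with tag order varies among labs, so repeat your inspection of undiluted slugs whenever you change strain or construct.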